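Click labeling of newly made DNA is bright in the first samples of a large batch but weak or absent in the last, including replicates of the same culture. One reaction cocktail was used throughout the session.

The cocktail most likely went off during the session. Ascorbate keeps copper in its active form but is steadily consumed in air once the two are mixed, so the complete cocktail should be used within about 15 minutes. The DNA label is stable, which means the weak samples can usually be rescued.

1. Wash one failed sample and click it again for 30 minutes with fresh cocktail. If the signal returns, do the same for the rest.
2. For future batches, finish permeabilizing and washing everything first. Divide a premix of buffer, copper and azide into portions, and add ascorbate to each just before use, covering only what you can dispense in five minutes.
3. Make the ascorbate stock that day, and discard any that has yellowed. Typical final concentrations are 10 mM ascorbate, 1 to 2 mM copper sulfate and 2 to 5 µM azide.
4. Randomize the sample order and put a positive replicate at each end to reveal drift.

If fresh cocktail doesn't help, check whether the late samples dried out or were permeabilized less, and whether they received the same labeling pulse.

Rescued samples are generally fine for percent positive once the populations separate clearly. For intensity comparisons, stain spare material together or repeat the experiment.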